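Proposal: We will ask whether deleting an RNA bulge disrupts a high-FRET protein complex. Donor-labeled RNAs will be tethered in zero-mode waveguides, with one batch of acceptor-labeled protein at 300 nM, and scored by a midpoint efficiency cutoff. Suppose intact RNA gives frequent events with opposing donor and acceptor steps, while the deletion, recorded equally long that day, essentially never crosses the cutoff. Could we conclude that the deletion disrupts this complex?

Review: Inactive protein is the obvious objection to a negative result, but the same batch would be binding the intact RNA. I also considered the closeness of the labeled molecule to a large surface, since supports can adsorb a probe and add to its apparent binding. In waveguides, stuck protein raises the acceptor signal without dimming the donor, which can turn unbound frames into false events.

Some sticking may well occur here. To mislead you, though, it would have to hide binding to the deletion, and extra acceptor light can only raise the calculated efficiency. It cannot push a bound frame below the cutoff.

The planned analysis is therefore sufficient. Given that outcome, report that the deletion prevents detectable formation of the high-FRET complex at 300 nM protein.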